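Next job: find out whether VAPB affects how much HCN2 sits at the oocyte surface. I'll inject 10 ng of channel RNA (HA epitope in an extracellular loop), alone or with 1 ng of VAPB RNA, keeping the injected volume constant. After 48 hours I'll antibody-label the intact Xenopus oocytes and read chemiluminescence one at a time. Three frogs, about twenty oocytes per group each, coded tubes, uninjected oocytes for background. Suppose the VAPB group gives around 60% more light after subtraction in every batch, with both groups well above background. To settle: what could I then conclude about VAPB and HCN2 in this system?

The epitope is extracellular and the oocytes are intact, so the light reports channels in the plasma membrane. Uninjected oocytes account for nonspecific antibody binding, and both groups receive the same channel RNA dose and volume.

Could the additional RNA itself explain the difference? It raises the total by only 10%, and competition for translation would tend to lower HCN2, so it is a poor explanation for a 60% gain. Leaky oocytes could expose internal epitopes, but occasional damage would give scattered bright outliers, which individual readings would reveal. A similar increase in all three frogs, read under code, is convincing. I'll normalize within each batch and treat the frogs as the biological replicates.

I could conclude that coexpressing VAPB increases the amount of HA-tagged HCN2 at the Xenopus oocyte surface, by roughly 1.6-fold at 48 hours with these RNA doses. Whether that comes from more channel protein, better delivery or slower removal is a separate question.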